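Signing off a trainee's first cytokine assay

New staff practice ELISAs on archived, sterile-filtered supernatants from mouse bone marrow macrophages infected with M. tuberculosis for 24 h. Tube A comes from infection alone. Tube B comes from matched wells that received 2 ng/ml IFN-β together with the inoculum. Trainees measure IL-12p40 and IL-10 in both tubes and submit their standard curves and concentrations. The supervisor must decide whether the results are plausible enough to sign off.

1. Expect the standard pattern of less p40 and more IL-10 in B. IFN-β can raise both when it precedes infection by 8–12 h, but B received it with the inoculum, so that exception does not apply.

2. Divide B by A after correcting for dilution, because absolute concentrations vary between batches. Look for roughly one third for p40 and above one for IL-10.

3. Sign off if the ratios, standards and duplicates are acceptable. Otherwise, check labels and dilutions, since this treatment schedule would not explain higher p40.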